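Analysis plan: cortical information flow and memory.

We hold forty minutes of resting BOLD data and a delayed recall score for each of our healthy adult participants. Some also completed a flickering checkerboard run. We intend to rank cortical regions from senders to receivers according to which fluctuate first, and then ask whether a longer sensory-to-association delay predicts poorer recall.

Regional hemodynamic timing will be corrected before any ranking. Association cortex most likely lags mainly because its vascular response is slower, so even simultaneous activity could produce a sender-to-receiver order. Global signal regression, including voxelwise shifted regression, is insufficient because network signals carry similar delays.

For each participant, we will filter to 0.01–0.1 Hz, upsample to 0.2 seconds, and find the τ within ±6 seconds maximizing corr[voxel(t+τ), gray matter mean(t)]. Peaks must exceed about 0.3, checked against an autocorrelation-adjusted null. We will then realign each series as corrected(t) = voxel(t+τ) and compute rankings and recall associations from these data.

Because support for this interpretation is mixed, we will check it by mapping checkerboard lags against the activated region's mean. We will correlate centered task and resting maps over shared voxels and test Fisher-transformed values across participants. Agreement would show that a synchronous trigger can generate the pattern.

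The correction is approximate and may remove some neural timing, so both versions will be reported. An association present only before correction will not establish altered information flow.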